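Twelve rows of nuclei in a worm's gonad are easily misread as twelve hours of travel. In the mid-to-late pachytene stage of meiosis, the journey takes nearer eighteen, because the customary rate includes faster, earlier movement. Any average applied beyond its source imposes that source's character on the new case.

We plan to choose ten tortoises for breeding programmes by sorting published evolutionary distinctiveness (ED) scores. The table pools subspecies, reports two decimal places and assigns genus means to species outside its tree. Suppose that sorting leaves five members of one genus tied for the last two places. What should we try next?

A genus mean, like the customary rate, erases differences among the cases that inherit it. Sequenced tortoises probably stand in poorly for some missing ones, and this particular method can overshoot by about 40%. A tiebreaker might therefore choose among five species of which none belongs. Not all labs find the same biases, so check locally.

Stop treating imputed and tree-derived scores as interchangeable, including those above the tie. Sample complete dated trees of the whole turtle clade, restricting each missing species to its genus. Calculate fair-proportion ED on each, and plot published scores against the new medians to see whether the imputed group shifts. Then extract the tortoises and take the ten highest, recording how often each qualifies; missing members of one genus will still be effectively tied, so if they straddle the cutoff, separate them with sequences or independent divergence dates.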